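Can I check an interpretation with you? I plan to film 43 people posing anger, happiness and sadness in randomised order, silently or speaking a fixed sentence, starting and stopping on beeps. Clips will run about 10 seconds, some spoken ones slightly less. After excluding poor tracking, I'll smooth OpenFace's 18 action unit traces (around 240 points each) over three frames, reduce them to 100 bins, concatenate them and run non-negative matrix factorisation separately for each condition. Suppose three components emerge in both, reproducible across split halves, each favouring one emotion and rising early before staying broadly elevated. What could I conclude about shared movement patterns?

You could conclude that, in both silent and spoken posing, participants share three reproducible movement patterns, each associated with one emotion, forming early and then being held. If the action unit weights also match across conditions, you can describe them as the same patterns.

Binning without aligning movements could leave people out of step, but that would matter mainly for brief events or widely scattered onsets. Your beeps provide a common start, bins span about 0.1 seconds, and clip lengths differ only slightly. Offsets of roughly a few tenths of a second would soften the initial rise without creating or erasing a plateau lasting most of the clip. Your rise-and-hold interpretation stands.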